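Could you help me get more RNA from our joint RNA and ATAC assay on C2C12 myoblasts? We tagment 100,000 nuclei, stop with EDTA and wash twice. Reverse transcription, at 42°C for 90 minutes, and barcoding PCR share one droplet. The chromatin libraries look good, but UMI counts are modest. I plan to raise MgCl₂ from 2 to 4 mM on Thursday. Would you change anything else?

Go to 4 mM, but put 1 µM unamplifiable duplex decoy and 0.5 µM adapter-complementary oligonucleotide with a blocked 3′ end into the master mix (final droplet concentrations). Extra magnesium alone lowers ATAC's fraction of reads in peaks, probably because Tn5 and loose adapters outlast your washes, then cut and prime released DNA.

On Thursday, split one preparation five ways: 2 mM, plain 4 mM, and 4 mM plus decoy, blocker or both. Downsample equally. With both additives, expect your peak fraction to return near its present value while the extra UMIs remain.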